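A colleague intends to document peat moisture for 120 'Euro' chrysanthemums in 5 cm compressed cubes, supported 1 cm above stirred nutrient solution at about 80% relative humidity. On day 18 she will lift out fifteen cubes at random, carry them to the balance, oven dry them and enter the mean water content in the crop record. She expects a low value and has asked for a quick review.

That mean would hide the wet cubes. Expect about a fifth to exceed 70% water by volume, with roots bundled across the gap, while some hold under 30% just after transplanting. She should look underneath before lifting anything, since lifting can itself bundle roots, and label every cube as having no roots in solution, separate roots or a continuous wet bundle. She should then dry spares from each group and add a sampling soon after transplanting. The record should list each group's frequency and water content by day.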